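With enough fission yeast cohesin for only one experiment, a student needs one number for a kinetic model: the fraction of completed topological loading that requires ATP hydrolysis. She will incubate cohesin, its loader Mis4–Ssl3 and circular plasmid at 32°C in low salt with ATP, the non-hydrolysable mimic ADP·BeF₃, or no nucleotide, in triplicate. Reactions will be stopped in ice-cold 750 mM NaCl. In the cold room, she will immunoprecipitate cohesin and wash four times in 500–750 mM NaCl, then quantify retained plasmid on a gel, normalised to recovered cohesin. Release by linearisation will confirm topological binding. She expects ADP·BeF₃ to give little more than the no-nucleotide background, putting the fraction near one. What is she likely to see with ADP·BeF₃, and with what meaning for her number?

Her number depends on ADP·BeF₃ blocking hydrolysis while leaving everything else comparable, so consider what it does to cohesin. It can occupy the ATP sites and hold the heads engaged, allowing cohesin and Mis4–Ssl3 to grip DNA. In low salt, I would expect plenty of this clamped intermediate to form. The question is whether it gets counted.

The grip is largely electrostatic, so 750 mM NaCl and four washes should remove DNA held by that alone. However, nucleotide binding and head engagement can also enclose DNA within a protein compartment without hydrolysis. Salt cannot pull a circular plasmid out of such an enclosure unless a gate opens.

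Would one open during her washes? ADP·BeF₃ cannot be turned over, and it can remain trapped between engaged heads after free nucleotide is removed. Her ice-cold stop and cold-room handling should slow its release and gate opening further. The intermediate could therefore outlast the washes, even if it would fall apart in warm, high-salt buffer. Linearisation would not distinguish it from completed loading, because cut DNA slides out of either enclosure. Nor would the no-nucleotide control, which lacks stably engaged heads, or normalisation to recovered cohesin.

She is therefore likely to see retention well above background with ADP·BeF₃, possibly approaching that with ATP, although the amount is uncertain. Her calculated fraction would then be small even if every completed loading event required hydrolysis. It would mix stalled intermediates with finished products and should not enter the model as planned.

Before spending the protein, she should arrange to split each stopped reaction, washing half cold and half in the same high-salt buffer at 32°C without nucleotide. Completed rings should survive, which the ATP samples will test. She should calculate the fraction from the background-subtracted warm samples, treating it as a lower bound if ADP·BeF₃ signal persists.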